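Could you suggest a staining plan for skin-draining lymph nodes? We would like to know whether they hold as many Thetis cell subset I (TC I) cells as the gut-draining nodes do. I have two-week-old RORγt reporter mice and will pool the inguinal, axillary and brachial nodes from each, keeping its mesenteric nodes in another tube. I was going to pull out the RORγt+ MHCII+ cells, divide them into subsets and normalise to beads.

The most important change is to drop RORγt as an entry requirement. TC I carry very little of it, and in mesenteric nodes at this age you should expect almost half to look reporter-negative. The share in skin nodes may differ, so your plan could mistake a difference in brightness for one in abundance. Cre-based RORγt lineage tracing would leave most of those cells dark as well.

For both sites, put TCRβ, TCRγδ, CD19, B220, NK1.1, CD88 and Ly6C in an exclusion channel. Among live CD45+ single cells, remove those positives along with Siglec-F-high and CXCR6+ events. Your population is everything MHCII-high and NCAM1+. Let back-gated reporter-positive TC I guide the MHCII cutoff, and use a fluorescence-minus-one stain for NCAM1.

Calculate each total as events × (beads added ÷ beads acquired) ÷ fraction stained, and list the reporter-positive and reporter-negative shares beside it.

The evidence for this gate comes from mesenteric nodes, so treat your skin numbers as provisional. AIRE in the reporter-negative cells would be encouraging, but TC III express it too. Sort and sequence them before concluding that the sites differ.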